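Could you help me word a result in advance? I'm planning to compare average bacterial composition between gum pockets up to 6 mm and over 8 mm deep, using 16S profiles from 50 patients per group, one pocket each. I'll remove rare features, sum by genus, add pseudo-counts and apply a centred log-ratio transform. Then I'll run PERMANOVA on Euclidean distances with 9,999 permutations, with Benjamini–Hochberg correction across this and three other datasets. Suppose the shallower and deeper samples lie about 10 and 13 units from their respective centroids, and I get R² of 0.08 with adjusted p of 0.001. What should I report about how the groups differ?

The point needing examination is that PERMANOVA can respond to unequal spread as well as to separated centroids, and the deeper pockets are about 30% more dispersed. That sensitivity is serious mainly when group sizes differ. With 50 patients in each group, the test is fairly robust, and Euclidean distances allow the effect to be sized directly.

Treating 10 and 13 as approximate root-mean-square distances, the within-group sum of squares is 50 × 100 + 50 × 169, or 13,450. An R² of 0.08 implies a between-group sum of squares near 1,170, corresponding to centroids roughly 6.8 units apart. If the true centroids coincided, sampling with these same spreads would separate them by only about 2.3 units, giving an R² near 0.01. The observed pseudo-F is about 8.5, against roughly 1 expected without a shift. Unequal spread is therefore a very unlikely explanation.

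The result supports a modest difference in average composition, with considerable overlap likely between groups. Suitable wording would be: "Mean genus-level composition, on the centred log-ratio scale, differed between pockets up to 6 mm and those over 8 mm deep (PERMANOVA, 50 patients per group, 9,999 permutations, R² = 0.08, Benjamini–Hochberg adjusted p = 0.001), with depth group accounting for 8% of the variation. Deeper pockets also showed greater spread (distance to centroid about 13 versus 10)." Calling that second difference significant would require its own dispersion test.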